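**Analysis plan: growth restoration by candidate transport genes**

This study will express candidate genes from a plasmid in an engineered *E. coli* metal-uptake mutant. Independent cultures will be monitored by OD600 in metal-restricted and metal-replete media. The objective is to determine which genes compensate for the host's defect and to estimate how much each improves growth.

**Comparators.** Each candidate will be compared with the plasmid-free host, an unrelated-insert construct and, where available, its inactive mutant. Empty vector will not be the sole reference, because in the prophage-bearing strain GR536, empty pBAD30 promotes lysis that irrelevant inserts can reduce, producing apparent rescue. That precedent warrants checking our own pairing.

**Control assessment.** Cultures will be grown without antibiotic and read every six minutes. We will inspect linear plots for stalls or dips below approximately OD600 0.25. Empty vector will be retained if it tracks the plasmid-free and unrelated-insert cultures. Excess dipping will exclude it as a baseline and prompt supernatant plaque assays and viable counts.

**Estimates.** For each comparator and medium, we will calculate D = ln(candidate curve area / comparator curve area), using blank-corrected readings over a fixed window. Specificity will be estimated as D(restricted) − D(replete), with confidence intervals based on independent cultures.

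**Decision.** A gene will be classed as complementing, and referred for uptake measurements, only when it exceeds every comparator under restriction and that advantage is specific to the restricted medium.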